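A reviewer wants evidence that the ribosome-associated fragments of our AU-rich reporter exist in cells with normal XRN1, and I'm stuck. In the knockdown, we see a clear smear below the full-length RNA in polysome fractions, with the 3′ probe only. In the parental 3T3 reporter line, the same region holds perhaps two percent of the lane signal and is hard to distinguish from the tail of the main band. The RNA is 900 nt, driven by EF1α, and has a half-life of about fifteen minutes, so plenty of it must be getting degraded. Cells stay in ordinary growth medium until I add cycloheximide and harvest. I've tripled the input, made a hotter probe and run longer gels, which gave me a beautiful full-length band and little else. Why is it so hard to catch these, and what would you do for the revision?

They are scarce because XRN1 clears them quickly while EF1α keeps replenishing full-length RNA. Your RNA lives about twenty minutes on average, so if digestion takes around half a minute, only about two percent will be intermediates, spread over many lengths. More input or a hotter probe raises the main band's tail equally.

For the revision, first try stopping transcription so that existing transcripts enter decay without being replaced. Give parental cells 5 µg/mL actinomycin D for one half-life, fifteen minutes, then add cycloheximide (or 100 µg/mL emetine for ten minutes) and harvest. You lose half the full-length RNA, but the proportion of 3′-only fragments should rise. The gain in 3T3 is uncertain, so compare a shorter shutoff and none, and check that polysome profiles are unchanged. This tests whether fragments exist, without measuring their steady-state abundance.

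I'd also select for their 5′ monophosphate:

- Ligate an RNA adapter to your existing parental polysomal RNA without decapping, so that capped RNA is excluded. Reverse transcribe from the reporter's 3′ region, run nested PCR and sequence, ideally with a UMI in the adapter.
- Include the knockdown as a positive control, plus no-ligase and phosphatase-pretreated negatives. A distinguishable capped transcript added at lysis checks for breakage during handling.
- Show that the fragments shift to lighter fractions with EDTA, or with puromycin in place of cycloheximide, to support ribosome association.

If the Northern remains unclear, deplete full-length RNA with biotinylated oligos against its extreme 5′ end, then use a short gel run to compress the smear. The fallback, which needs a new construct, is a Tet-off or serum-inducible c-fos promoter pulse, harvesting as that synchronized cohort finishes deadenylation and decays.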